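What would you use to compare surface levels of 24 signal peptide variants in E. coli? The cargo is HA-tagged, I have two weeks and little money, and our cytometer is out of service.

I'd use a whole-cell anti-HA ELISA, which fits 24 variants in triplicate plus controls on one 96-well plate.

Put about 100 µL of induced, unfixed cells at OD600 0.5 into V-bottom wells. Block in PBS with 1% BSA, then add anti-HA HRP, starting at 1:2,000, for an hour on ice. Wash three times by spinning, transfer to a fresh plate, and read OD600 for normalisation before developing with TMB.

Include empty vector and a periplasmic HA-tagged control, because leaky cells can masquerade as good displayers. Use the first week to titrate cells and antibody, and the second for independent repeats.

Without a plate reader, dot blot the stained, washed cells and image the HRP signal. Either way, check the best few by western blot for full-length cargo.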